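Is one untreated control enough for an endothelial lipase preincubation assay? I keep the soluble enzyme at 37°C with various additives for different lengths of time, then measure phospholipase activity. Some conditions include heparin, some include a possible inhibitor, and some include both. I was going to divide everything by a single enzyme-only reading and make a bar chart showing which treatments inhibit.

You need an inhibitor-free control for every combination of incubation time and heparin concentration. Plot 1 − (activity with inhibitor / activity of that matching control).

The reason is that your baseline is falling, and heparin can change how fast. For soluble human enzyme at 37°C, budget for activity halving about every 25 minutes, or about every 15 with 1 U/ml heparin. A shared denominator credits the extra loss to your inhibitor. Giving each sample its own time-zero denominator has the same flaw. Heparin at that dose also prevents inhibition by ANGPTL3, so a low bar can appear even when that inhibitor is doing nothing.

Count any heparin left from harvesting, then run enzyme with neither additive, each separately, and both. Keep everything cold until the start, take closely spaced early samples, and measure background-corrected slopes at room temperature.

Treat my numbers as provisional, since they rest on little evidence and may not apply at other doses. Your two inhibitor-free time courses will tell you how much heparin matters in your hands.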